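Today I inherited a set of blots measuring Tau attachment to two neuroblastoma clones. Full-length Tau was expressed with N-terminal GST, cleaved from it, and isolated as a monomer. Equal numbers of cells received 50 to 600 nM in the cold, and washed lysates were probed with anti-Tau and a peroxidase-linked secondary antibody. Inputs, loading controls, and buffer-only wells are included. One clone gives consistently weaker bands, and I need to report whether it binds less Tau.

Binding data reflect the molecule that actually touched the cells. A bulky partner such as APEX2 left on Tau's N-terminus can suppress binding despite intact repeats, apparently by covering a binding region, and that would make me compare tag orientations. Here the GST came off beforehand, and the peroxidase only arrived on the blot. Nothing bulky was attached during binding, so I need no new constructs.

I will subtract the buffer-only signal, normalize to loading, and compare the dose curves. If the gap holds across replicates, I will report that this clone binds less Tau.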